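An uncleavable mutant is meant to tell you what cleavage does. The enzyme OGT both cuts the protein HCF-1 and adds sugars to it. Mutate the cutting site and fewer sugars go on, yet delete the site and they are nearly normal. The mutated site still binds the enzyme, and probably traps it.

Or take DTX2, an enzyme that tags other proteins. Point mutations in its recognition domains stop it tagging one substrate, though it manages with those domains cut out. Possibly the damaged parts get in the way. In both cases, something we wrote off is still there to influence the result.

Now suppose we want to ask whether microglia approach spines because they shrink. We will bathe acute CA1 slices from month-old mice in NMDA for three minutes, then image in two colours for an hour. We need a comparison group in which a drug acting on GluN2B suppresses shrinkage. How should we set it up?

Our drugged receptor, like the mutated site and the damaged domains, will remain, so ask what it can still do. Those leftovers created defects, but this one preserves a function. Shrinkage, it turns out, needs agonist binding and GluN2B's tail, but no ion flow. Turn down only the current, and our supposedly protected spines shrink anyway, leaving us without a comparison.

We can't delete anything with a drug, so we must block the interaction that counts. Allosteric Ro 25-6981 leaves shrinkage intact even with current halved. Use conantokin-G, which competes for GluN2B's glutamate site. Give 2 µM for 40 minutes before recording and throughout, and confirm against vehicle that most of the volume loss is gone.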